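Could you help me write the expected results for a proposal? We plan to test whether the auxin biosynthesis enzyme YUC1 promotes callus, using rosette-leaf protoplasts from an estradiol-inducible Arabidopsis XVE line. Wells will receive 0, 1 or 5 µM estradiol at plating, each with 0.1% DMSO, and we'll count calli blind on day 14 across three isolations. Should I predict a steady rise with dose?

Most reviewers would ask first about solvent toxicity, but your DMSO is equal throughout and can't create a dose trend.

I'm more interested in the bottom of your curve, where withholding a trigger stands in for having no activity. Suppression is rarely total, and what survives can be plenty for a sensitive readout. People assaying a phosphatase reporter in mice silence the native enzymes with heat and an inhibitor, yet kidney retains an unidentified activity that looks like reporter expression.

Your zero could read high too, because uninduced YUC1 expression can be enough to promote callus. Separately, 1 and 5 µM can give no improvement over wild type in this system. I'd therefore be ready for a flat or falling curve, which you might misread as showing that YUC1 is useless or harmful.

Make your primary test the line against identically treated wild type at each dose, including zero. Isolate both together, plate at equal density, and add untreated wells and a 0.1 µM dose. Measure the transcript in wild-type, uninduced and induced cultures, since leak varies between lines. Also dose separate wells around day 4, just before divisions begin. Your proposal can then predict an advantage over wild type with mild induction, possibly with none, and probably a larger one from day 4 than from day 0.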